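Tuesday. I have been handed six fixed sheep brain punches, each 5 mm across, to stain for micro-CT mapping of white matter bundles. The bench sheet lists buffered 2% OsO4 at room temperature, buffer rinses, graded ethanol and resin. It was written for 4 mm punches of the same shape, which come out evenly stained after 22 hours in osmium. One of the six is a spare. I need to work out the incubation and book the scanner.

My first thought is to scale by the square of the depth. Is there any reason not to?

That calculation becomes unreliable when thick, osmicated tissue goes into a separate potassium ferrocyanide bath. Ferrocyanide can take osmium back out of the outer layers before it has finished with the core, and a very long stay at room temperature can destroy the block. For that bath I would want a validated protocol or a series of durations judged by electron microscopy.

This sheet, though, goes from osmium to rinses to ethanol. There is no ferrocyanide anywhere. I am only asking how long osmium takes to get in, which is what the square law describes, so I will use it.

1. The distance to the centre rises from 2 mm to 2.5 mm. The estimate is 22 × (2.5/2)², or about 34 hours.
2. I will keep the concentration, buffer and temperature as written, since the reference time depends on them. Each punch has about twice the volume of the old ones, so I will double the solution and use sealed vials in the fume hood.
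3. The spare goes in at 7 tomorrow morning and comes out at about 5 on Thursday afternoon.
4. The formula is approximate, so I will rinse the spare and halve it to make the routine penetration check. If the middle is still pale, the others get more time in osmium.
5. Once the time is confirmed, I will stain the remaining five together, then rinse, dehydrate and embed them, allowing for their size in the exchanges.
6. I will scan all five with the same settings and look through the central slices before mapping the bundles.

Nothing here calls for a separate timing series. I am writing 34 hours on the sheet and booking the scanner for the week after next, when the resin will have cured.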